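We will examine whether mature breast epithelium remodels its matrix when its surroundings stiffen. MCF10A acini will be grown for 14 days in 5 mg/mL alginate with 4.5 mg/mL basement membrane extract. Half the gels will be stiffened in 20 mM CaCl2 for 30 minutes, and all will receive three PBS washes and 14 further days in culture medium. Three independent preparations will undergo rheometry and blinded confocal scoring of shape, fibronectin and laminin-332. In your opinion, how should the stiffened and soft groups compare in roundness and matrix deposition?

Alginate stiffens when calcium bridges its chains, so this design raises stiffness while holding the basement membrane ligand concentration constant. Growing the acini for 14 days first also means that any change reflects remodelling of established structures.

Calcium is itself a signal for epithelial adhesion and differentiation, so I considered whether the treatment could alter the acini directly. That would require a brief pulse to leave a structural imprint two weeks later. The exposure lasts only 30 minutes, the alginate binds part of the calcium, and the free excess leaves within hours through washing and dilution into medium. Both groups then spend 14 days at roughly the 1 mM calcium of ordinary medium, which already supports their junctions. The lasting difference is the crosslinked network, which rheometry will measure, so a direct calcium effect is unlikely to drive the comparison.

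MCF10A cells sense a stiffer matrix through integrins, which tends to disturb polarity, restart proliferation and favour protrusion. Mature acini have some protection from their own basement membrane, so the response will probably vary between structures.

I expect the soft gels to retain mostly round acini with a thin, continuous laminin-332 border and little fibronectin. The stiffened gels should contain less round, more lobed or protrusive acini, with more fibronectin around them and heavier, less evenly organised laminin-332 deposits.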